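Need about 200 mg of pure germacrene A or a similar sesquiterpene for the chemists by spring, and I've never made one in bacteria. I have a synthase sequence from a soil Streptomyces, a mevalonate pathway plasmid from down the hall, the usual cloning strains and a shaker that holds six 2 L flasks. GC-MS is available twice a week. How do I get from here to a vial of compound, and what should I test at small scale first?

I'd coexpress the synthase and mevalonate plasmid in E. coli and trap the product in an overlay. Six flasks hold 3 L in total, so at 50 mg/L and 50% recovery you need three runs. Ask the chemists now whether a stabler sesquiterpene would do, because germacrene A rearranges with heat and cyclises with acid, even on silica.

1. Check that the plasmid covers the whole pathway, including IPP isomerase and FPP synthase, ideally on a p15A origin under a moderate promoter such as lacUV5. Order your gene codon-optimised under T7 in a pET vector with a compatible origin and marker. Get a DE3 host such as BL21(DE3), since ordinary cloning strains lack T7 polymerase. Even high-copy pTrc can make too little synthase to keep up with the FPP supply, so T7 may save you whole runs.

2. Confirm the product in 10 mL cultures of TB with 1 to 2% glycerol. Induce at OD 0.6 to 0.8, add 10% dodecane and sample at 48 and 72 hours, with an empty-vector control. Germacrene A appears as beta-elemene with a hot GC inlet, so compare 250 and 150 °C.

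3. The gain from T7 depends on the enzyme, so compare a pTrc version in the same host. Then test 20, 25 and 30 °C against 0.05, 0.1 and 0.5 mM IPTG using fresh transformants. Caryophyllene makes a reasonable standard for approximate titres.

4. Rehearse the purification on one flask. Dodecane is very hard to remove from sesquiterpenes, so for preparative runs try about 20 g/L of washed Amberlite XAD resin instead, eluted with pentane. If capture is poor, use a 20% overlay of nonane, which is easier to evaporate, or separate the overlay on silver nitrate silica, checking recovery first.

5. Scale up to 500 mL per flask. Dry the extract, pass it through neutral alumina in pentane, and concentrate it cold under gentle vacuum, since the product evaporates too.

6. Check identity and purity by NMR in deuterated benzene, expecting broad or multiple signals from germacrene A's conformers. Store it in solution under argon at minus 80 °C.

Allow about six weeks for the small-scale work and another six for production. If you remain below about 20 mg/L, or get a messy mixture, switch to a well-characterised synthase with a stable product, such as amorphadiene synthase.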